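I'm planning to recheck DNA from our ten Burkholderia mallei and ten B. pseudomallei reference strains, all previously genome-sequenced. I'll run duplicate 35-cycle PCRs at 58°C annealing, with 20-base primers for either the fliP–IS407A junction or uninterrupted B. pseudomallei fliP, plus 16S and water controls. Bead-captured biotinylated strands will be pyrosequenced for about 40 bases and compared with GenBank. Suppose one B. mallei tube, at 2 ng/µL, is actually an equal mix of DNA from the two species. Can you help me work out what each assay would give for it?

You would expect both specific assays to be positive, since the tube holds a template for each. At 1 ng/µL per species, there are roughly 100,000 to 200,000 copies of each genome per microlitre, ample for 35 cycles. Halving the template costs only about one cycle.

What could spoil this is one species masking the other, or the two sequences overlapping in a pyrogram. But each primer pair selects its own target. The junction is absent from B. pseudomallei, while the IS407A disruption prevents B. mallei from giving the short, intact fliP product. Each sequencing reaction therefore receives a single kind of amplicon.

So the straightforward expectation holds. The junction assay should give a clean read matching B. mallei, and the uninterrupted fliP assay a clean read matching B. pseudomallei, in both duplicates. The 16S control will be positive without flagging the mixture, and water should be negative. Neither read will look mixed on its own. The giveaway is one tube being positive in both assays, when each pure strain is positive in only one.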